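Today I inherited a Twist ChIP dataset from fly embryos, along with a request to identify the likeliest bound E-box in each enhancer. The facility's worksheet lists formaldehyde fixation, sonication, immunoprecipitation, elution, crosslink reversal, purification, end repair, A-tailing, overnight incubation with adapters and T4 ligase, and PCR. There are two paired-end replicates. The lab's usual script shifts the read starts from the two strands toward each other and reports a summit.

Before trusting that script, I need to know what created the read ends. Had Tn5 cut the chromatin on the beads, each strand's ends could fall on either side of Twist, and I would want new libraries made by ligation. The worksheet shows that these already were. Their 5′ ends are therefore sonication breakpoints flanking the crosslink, as the script assumes. I will measure the lobe separation d, shift forward ends right and reverse ends left by d/2, smooth and take summits. E-boxes closer together than my positional error will remain unresolved.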